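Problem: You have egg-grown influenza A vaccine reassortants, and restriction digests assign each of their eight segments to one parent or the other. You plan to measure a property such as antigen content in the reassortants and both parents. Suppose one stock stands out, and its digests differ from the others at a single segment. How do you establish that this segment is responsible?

Sequence the stock you measured, and confirm that the property follows the segment across verified clones. Digests show that a parent's segment is present, but a stock typed this way occasionally shows both parents' versions on Sanger sequencing. Nearly all of these reassortants also have amino acid differences from their parents, probably selected in eggs. Either could produce the effect you are about to credit to the segment.

1. Sequence all eight segments from the passage you assayed, together with your actual parental stocks. Mixed signals occur in PB1 of H1N1 and H3N2 stocks, but any segment can affect your measurement.
2. List every amino acid difference from the parents.
3. Inspect the raw traces wherever the parents differ. Both alleles at several sites along a segment mean that the sample is mixed.
4. If you see this, repeat with freshly extracted RNA and a no-template control to distinguish a mixed stock from a handling artefact. If it persists, try plaque purification first, then genotype and assay several subclones.
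5. If the traces are clean, measure your detection limit with known parental mixtures. For an additive readout on a linear scale, calculate the hidden fraction that would explain the result: f = (observed − A)/(B − A). Here A is the assigned parent's value and B is the other parent's. Dismiss mixture only if f clearly exceeds the limit. Do not use this calculation for growth assays in which a rare population can take over.
6. Assay independently derived reassortants too, because subclones inherit their founder's mutations. Sequence these as well, since separate crosses often share mutations.

Credit the segment if the property follows it across verified clones whose other changes differ. If the property follows a mutation, or disappears once a mixture is resolved, drop the segment attribution.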